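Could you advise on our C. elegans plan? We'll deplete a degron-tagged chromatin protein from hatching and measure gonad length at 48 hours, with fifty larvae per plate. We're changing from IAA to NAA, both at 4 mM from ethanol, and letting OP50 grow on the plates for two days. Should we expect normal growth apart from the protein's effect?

Your readout depends on nutrition, and your additive reaches the food source. Poorly supplied organisms can look incapable: gut bacteria in diluted fecal liquid show almost no DNA synthesis, probably for want of nutrients, until broth is added. Here a meager lawn could leave gonads small, inflating the protein's apparent role.

Changing to NAA is unlikely to restore the lawn. At 4 mM, both ethanol stocks support less growth than the salt K-NAA in water. The evidence is slim and there is no established explanation, so regard form and solvent as part of the treatment. Compare lawns beforehand, then pilot gonad length on both K-NAA and IAA, with matched ethanol and untagged controls. Their phenotypes can differ, and neither is best for every target.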